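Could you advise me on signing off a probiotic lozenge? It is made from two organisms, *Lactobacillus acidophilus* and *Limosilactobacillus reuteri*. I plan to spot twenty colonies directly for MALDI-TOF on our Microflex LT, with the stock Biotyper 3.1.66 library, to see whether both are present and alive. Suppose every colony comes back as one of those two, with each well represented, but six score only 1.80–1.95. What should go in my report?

Report both species as present, and count the six weaker calls as named. The low score that misleads in directly spotted supplements is an *L. zeae* call at 1.700–1.999. Some *Lacticaseibacillus rhamnosus* isolates come back that way, with their own species missing from the best matches, so those calls go to an *L. rhamnosus* PCR. Your colonies would all be matching *L. acidophilus* or *L. reuteri*, well outside that group of close relatives, and such calls almost always hold at these scores. Sign off the lozenge as containing both organisms.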